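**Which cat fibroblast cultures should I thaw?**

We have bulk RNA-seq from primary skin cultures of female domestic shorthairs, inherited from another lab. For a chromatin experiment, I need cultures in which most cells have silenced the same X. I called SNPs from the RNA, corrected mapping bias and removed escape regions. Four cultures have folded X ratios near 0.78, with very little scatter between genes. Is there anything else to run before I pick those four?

Yes, run two autosomes from each culture. A library can have lopsided allele counts everywhere, and neither bias correction nor agreement between X-linked genes will reveal that. For example, equal RNA contributions from a heterozygous cat and a homozygous cat give 0.75 at a site without any skew. Mixing is only one possible cause, but you can screen without knowing the cause.

Look up the two autosomes closest to the X in size in your cat assembly. Put them through your whole X workflow, from SNP calling to the folded fit, without changing a threshold. **Reject any culture in which either estimate is 0.60 or higher.** That cutoff is empirical, so check across your cultures that balanced autosomes fall in the usual range of 0.50 to 0.60.

Then plot the autosomes against each other and against the X. Three high values point to a global effect, while one high autosome suggests another allelic effect that could reach the X too.

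Thaw the candidates that pass on both. For those, 0.78 suggests that roughly 78% of the sequenced cells shared an active X.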